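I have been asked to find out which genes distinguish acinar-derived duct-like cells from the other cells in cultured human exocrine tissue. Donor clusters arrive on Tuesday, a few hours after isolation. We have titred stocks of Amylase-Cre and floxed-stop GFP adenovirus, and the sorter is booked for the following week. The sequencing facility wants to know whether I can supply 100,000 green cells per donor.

My yield depends on how many cells make Cre before the amylase promoter shuts down. At 37°C it fades while the vectors are still being delivered. I would collect few green cells and leave more acinar descendants in the negative fraction. Cold preserves acinar identity while allowing adenoviral transduction, so I can afford a long exposure.

On Tuesday I will wash the clusters, suspend them in cold serum-free Advanced RPMI with antibiotics, and add each virus at 100 infectious units per cell. They must stay at 4°C overnight, since a few hours is unreliable. Then I will wash out the virus and culture them at 37°C with 5% fetal bovine serum for about five days.

I can hope for nearly 30% labelling, so a million surviving cells should cover sorting losses. That expectation has limited support, and I will check it against a warm-transduced aliquot. I also need a reporter-only control and early staining for acinar specificity. Even then, I must treat the GFP-negative fraction as a mixture containing unlabelled acinar descendants.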